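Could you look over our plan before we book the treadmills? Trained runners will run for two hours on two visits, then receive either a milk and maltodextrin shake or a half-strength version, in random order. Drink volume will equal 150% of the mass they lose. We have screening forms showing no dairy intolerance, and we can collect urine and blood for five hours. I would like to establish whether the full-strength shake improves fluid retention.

Your most important addition is stool measurement on both visits. After a long run, even people with clear screening forms can fail to absorb part of a concentrated milk drink. The leftover carbohydrate keeps water in the bowel, and losing that water can outweigh a reduction in urine. Randomising the order will not fix this.

1. Establish the true inputs. Subtract solids from each shake's mass, since equal volumes will supply unequal water. Add water from anything else consumed, and note lactose content and carbohydrate in g/kg.

2. Provide separate containers for urine and stool. Weigh every bowel movement and grade its consistency. If a runner declines collection, weigh them before and after defecation, with the bladder emptied first.

3. Look for malabsorption. Supply meals low in fermentable carbohydrate the previous day. Take breath hydrogen and symptom scores at baseline and every 30 minutes throughout your five hours. An increase beyond 10–20 ppm is suggestive even without symptoms, but cannot be converted into millilitres. Trouble may peak three to four hours in, so follow up about diarrhoea at home.

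4. Complete the balance. Retained water equals water consumed minus urine, stool water, sweat and respiratory losses. Stool water is stool mass times its water fraction, which you can obtain by drying a sample or bracket between 0.75 and 0.90.

5. Analyse the differences within runners. A visit without a bowel movement counts as zero stool. Display everyone's values, because one or two bouts of diarrhoea can shift the average substantially.

6. See whether plasma osmolality, plasma volume and nude mass change agree with the balance. Remember that the scale also weighs unabsorbed shake.

Name a better shake only if its lead survives the whole range of water fractions. The supporting evidence is sparse, and full strength may still do well, but you need each drink's stool losses to find out.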